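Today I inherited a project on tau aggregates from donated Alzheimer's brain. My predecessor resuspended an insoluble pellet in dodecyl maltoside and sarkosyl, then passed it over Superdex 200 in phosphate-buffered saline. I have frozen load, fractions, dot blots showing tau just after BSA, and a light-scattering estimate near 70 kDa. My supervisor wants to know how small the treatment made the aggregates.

A peak like this can arise in two ways. The protein may really be small, or large particles may adsorb to the matrix and come off when the injected micelles pass. Micelles of about 70 kDa can then supply most of the scattering as well.

The second route is the inferred explanation for hamster and mouse prions eluting near BSA. Their protease-resistant late-disease particles mostly span hundreds of kilodaltons to megadaltons, depending on the lab, though small oligomers can prevail in early infection or after amplification. Even for prions the reports are mixed, so tau needs its own test.

My priority is velocity sedimentation, because it involves no resin. I'll layer the load and peak onto separate sucrose gradients, alongside tau monomer and size markers, and include a detergent-containing gradient. I'll match each sample's density to the top layer so that nothing concentrates and reaggregates there. Small species will remain high in the tube.

Back at the column, I'll blot everything from ahead of the void to well beyond the micelles, labeling tubes by volume alone. I'll estimate micelle concentration by subtracting the critical micelle concentration from total detergent and dividing by the aggregation number. If a matched detergent-only injection recreates the scattering peak, I can't credit that mass to tau. Then I'll add both detergents to the running buffer, where earlier elution would point toward adsorption without proving reassembly.

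I'll also compare tau signal before and after a 300 kDa filter, remembering that membrane binding can mimic retention by size.

For an approximate mass, I'll centrifuge sample and markers without gradients, varying force at constant time. I'll find the force that leaves the upper supernatant half as concentrated as the lower, fit log mass against log force for the markers, and extrapolate. Elongation or lipid would probably make this an underestimate.

Until then, my answer is "size undetermined". If the methods conflict, I'll report the sedimentation bound, noting tissue, stage and markers.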